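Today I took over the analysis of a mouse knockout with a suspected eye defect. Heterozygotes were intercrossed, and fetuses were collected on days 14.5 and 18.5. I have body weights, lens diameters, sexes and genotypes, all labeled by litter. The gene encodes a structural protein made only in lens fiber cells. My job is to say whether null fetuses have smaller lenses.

The protein is confined to the lens, which settles my choice of controls. Wild-type littermates can mislead when a gene acts in the mother, uterus or placenta to alter conditions for every fetus, as a hormone-clearing enzyme might. That would call for concurrent wild-type matings. A structural lens protein has no plausible route to such an effect.

I will therefore compare nulls with their wild-type littermates at each age, accounting for sex and treating litter as a random effect. I will report the diameter difference with its confidence interval.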